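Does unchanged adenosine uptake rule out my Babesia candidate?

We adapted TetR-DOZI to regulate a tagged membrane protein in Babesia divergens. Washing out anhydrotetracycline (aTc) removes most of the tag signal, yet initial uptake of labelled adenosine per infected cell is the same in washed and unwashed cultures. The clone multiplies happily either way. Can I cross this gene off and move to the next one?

Not yet, because equal uptake could mean that both cultures are defective. The tag may hinder the protein, aTc may restore only part of its translation, or selection may have changed transport. Cells can multiply well in rich medium despite any of these. Nobody knows how common this is across genes, so check your own line.

Measure initial uptake per infected cell, P, in the unmodified parent and your clone, each with and without aTc, at matched stages. Then calculate these ratios in order:

B = P(clone, +aTc)/P(parent, +aTc)

W = P(clone, −aTc)/P(clone, +aTc)

You currently have only W, from which any shared defect cancels. Provided aTc leaves the parent unaffected, B × W gives the fraction of normal uptake remaining. Put confidence intervals on all three.

A low B means that you started with an impaired line, which you should investigate with independent clones, a tag-only control and an aTc titration. If both ratios are near one, leftover protein may suffice, or the protein may be redundant or uninvolved. Test a knockout, inducible if necessary, before dropping the gene.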